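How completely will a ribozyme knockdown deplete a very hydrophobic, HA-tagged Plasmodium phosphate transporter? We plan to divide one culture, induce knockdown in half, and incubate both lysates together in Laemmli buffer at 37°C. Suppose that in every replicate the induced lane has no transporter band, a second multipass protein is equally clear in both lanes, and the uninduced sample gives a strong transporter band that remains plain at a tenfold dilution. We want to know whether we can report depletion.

The reading follows from the steps that produce a band.

First, the parasites contain some amount of transporter. Second, a fraction of it survives lysis and incubation in sample buffer. Third, some of that enters the gel, transfers and binds antibody. Within the working range of detection, signal is therefore proportional to the starting amount multiplied by the overall fraction recovered. An empty lane means that one of those two factors is small.

Next, recall when recovery is the suspect. A very hydrophobic protein in Plasmodium lysate can give nothing after 37°C treatment yet appear after room-temperature incubation, according to bench experience with one protein that lacked a direct comparison. The concern applies to a target that fails to show under the warm protocol, and good bands from different multipass proteins do not dispel it.

Now look at the uninduced sample. It contains the very same tagged transporter, in the same parasite background, treated at 37°C, and it gives a strong band every time. Neither aggregation nor proteolysis during warming is removing this protein from view. Nor is its normal signal hovering at the detection limit, since a tenth of the load is still plainly visible.

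Then compare the lanes. The samples are processed together, and the second multipass protein shows that loading and transfer are comparable. Recovery can be treated as common to both, leaving the starting amount to explain the difference.

Finally, put a bound on that difference. One tenth of the uninduced signal is detectable, while a full load of induced lysate gives no band. The induced parasites therefore hold less than about a tenth as much transporter.

Keep the 37°C preparation and report that induction depletes the transporter by more than roughly 90%.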